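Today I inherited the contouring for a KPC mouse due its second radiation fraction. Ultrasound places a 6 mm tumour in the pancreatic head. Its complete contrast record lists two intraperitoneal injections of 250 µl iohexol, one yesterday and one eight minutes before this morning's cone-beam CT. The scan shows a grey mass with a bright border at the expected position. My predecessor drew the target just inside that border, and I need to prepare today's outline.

Could the bright border be tumour that has retained yesterday's contrast? That would be a real concern after intravenous Fenestra LC. That lipid can collect slowly in KPC tumours, brightening them unevenly by the next day and mainly at the edge by day six. Drawing inside the brightness would then cut off part of the target.

This mouse has only ever had iohexol, though. Its intraperitoneal contrast fades within 30 to 60 minutes, so yesterday's dose does not explain the border. I am seeing this morning's fluid surrounding the mass, and my predecessor's reading is right.

I will match the mass to the ultrasound, since the fluid outlines normal organs as well. Then I will trace the inner edge of the bright border on each slice, check the contour in the other two planes and add our normal treatment margin. I will also mark the kidneys and duodenum before placing the beams. For the next fraction, I will give a fresh 250 µl and again scan at about eight minutes.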